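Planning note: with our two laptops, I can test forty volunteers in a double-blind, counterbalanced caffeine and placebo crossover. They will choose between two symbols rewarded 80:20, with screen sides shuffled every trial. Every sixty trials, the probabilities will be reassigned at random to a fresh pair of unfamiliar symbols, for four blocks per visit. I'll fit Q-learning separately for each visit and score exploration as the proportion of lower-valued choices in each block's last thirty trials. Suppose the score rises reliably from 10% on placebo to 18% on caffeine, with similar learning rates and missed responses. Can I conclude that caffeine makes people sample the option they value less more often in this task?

The score counts choices of the symbol with the lower fitted value, so the inference depends on that ranking being a fair stand-in for the participant's own. The clearest way for this to fail is an unsignalled reversal, where someone who has spotted the switch chooses correctly while the model lags and labels the choice exploratory. Here every reassignment brings unfamiliar symbols, so there are no old values to overturn and no switch to anticipate within a pair.

A second possibility is that values remain too close to rank. With rewards at 80:20 and thirty trials of learning before scoring begins, the symbols should usually be well separated. A run of unlucky outcomes can briefly flip the fitted values, particularly at high learning rates, but the rates are similar under both treatments and each visit is fitted separately. There is thus little reason for misranking to produce the difference. Each visit supplies 120 scored trials, making the change about ten extra choices per person, from 12 to roughly 22, and it is stated to be reliable across the forty volunteers.

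Counterbalancing deals with practice, double blinding limits expectation effects, and similar missed responses argue against a shift in which trials get scored. Shuffling sides prevents a side preference from consistently favouring either symbol. Hasty or noisy responding could still add lower-valued choices, as could deliberate information seeking, and this score cannot separate them. Both, however, are ways of selecting the less valued option more often, which is all the proposed statement asserts.

The conclusion is supported as worded, with little risk that it is an artefact of the task or the fit. Caffeine increases how often people choose the option they value less in this task, and the study can go ahead as planned.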